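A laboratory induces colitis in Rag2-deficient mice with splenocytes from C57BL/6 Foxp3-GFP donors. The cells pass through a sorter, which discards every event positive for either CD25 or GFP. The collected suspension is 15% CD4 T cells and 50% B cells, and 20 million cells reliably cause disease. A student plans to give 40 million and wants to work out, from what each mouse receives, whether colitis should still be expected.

The GFP gate removes the CD25−Foxp3+ cells that CD25 depletion alone leaves behind. Each subset's dose equals total viable cells × its fraction, giving 6 million conventional CD4 cells, 20 million B cells and essentially no Foxp3+ cells. Colitis develops when transferred T cells expand without adequate regulation. Large inocula can rebuild that regulation, but this requires many conventional cells, B cells and residual Foxp3+ cells together. The third component is missing, so the ordinary expectation of colitis holds. Proceed with 40 million and monitor early, since deaths can precede week four.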